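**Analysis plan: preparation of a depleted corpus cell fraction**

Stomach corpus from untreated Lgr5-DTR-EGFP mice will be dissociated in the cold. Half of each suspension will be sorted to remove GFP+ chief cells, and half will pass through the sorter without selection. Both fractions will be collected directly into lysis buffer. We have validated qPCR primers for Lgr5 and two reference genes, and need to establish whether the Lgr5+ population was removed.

Lgr5 qPCR is the natural first choice, and we will use it. Remaining expression will be calculated as 2^−ΔΔCt against each paired unselected fraction, with a large fall indicating depletion.

This readout can fail after several days of diphtheria toxin in living mice, where survivors apparently raise Lgr5 enough to erase the drop. That situation calls for counting cells stained for gastric intrinsic factor, although reports are mixed and need checking locally. Our cells come from uninjured tissue and are lysed upon separation, leaving no opportunity for that response.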